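In spot overlay assays, Bacteroides strains making the peptide bacteriocins bacteroidetocin A or B often give irregular streaks and patches of inhibition, sometimes far from the producer. This happens when producer spots are blotted off with filter paper, treated with chloroform vapor, and overlaid with an indicator strain. If you accept only round halos or assign clearing to the nearest spot, you could dismiss a real producer or credit its inactive neighbor.

One possible explanation is that the peptides penetrate agar poorly and the molten overlay carries them across the surface. Blotting could instead spread them before you pour. How far the patches reach is not established, so do not rely on spacing to separate candidates.

Keep known producers of these peptides on separate plates. For unknown isolates or similar antimicrobials, mark each footprint before removing cells and inspect the whole plate afterward, since both steps cost little. Leave ambiguous clearing unassigned, even when it overlaps a footprint. Producers of bacteroidetocin A or B inhibit their own lawns, so self-inhibition is no reason to reject a candidate.

Ordinary zone reading still suits the Bacteroides MACPF and ubiquitin-like antibacterial proteins, which are not known to streak. Yes-or-no scoring of a lone producer against a clean control also holds, whatever the shape of the clearing.

Do not estimate potency from streaks. For synthetic bacteroidetocin A dissolved in water, one way to measure potency is to titrate it in broth or in 5 µl spots on top of the overlay. Include a solvent control. Bacteroidetocin B dissolves poorly in water, and mild acid used to dissolve it can itself inhibit growth.

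To resolve stray clearing, retest each possible source alone on duplicate plates, alongside a producer-free plate that is blotted, chloroformed, and overlaid identically. If the control also has gaps, fix the technique. If nothing clears, leave the original patch unconfirmed, and if only compact zones appear, score them normally. If stray clearing recurs only with a candidate, credit that strain and keep it on separate plates. Should its streaks hinder reading, first try pouring without swirling, which may help if the overlay is what spreads them.

Whichever step moves the activity, position alone does not identify its source. Before crediting or rejecting a strain on the basis of irregular clearing, retest it alone against a producer-free control.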